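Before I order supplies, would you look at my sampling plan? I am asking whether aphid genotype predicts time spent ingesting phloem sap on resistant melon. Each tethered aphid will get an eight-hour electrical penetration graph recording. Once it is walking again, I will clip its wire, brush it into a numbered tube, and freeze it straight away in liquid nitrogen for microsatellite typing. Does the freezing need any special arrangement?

No, ordinary snap-freezing suits this job. Special handling comes in when an aphid is frozen while still feeding on a melon leaf and its stylets have to mark the feeding site for microscopy. Nitrogen poured on the insect reportedly leaves them embedded less often than nitrogen poured on the back of the leaf.

Your aphids will already be off the plant and inside tubes. There is no feeding site to preserve, and the ingestion times will be saved in the recordings. An aphid that loses a leg or its mouthparts in the cold still gives the same genotype. You therefore need neither a turning leaf holder nor extra recordings to make up for lost stylets.

Order tubes and labels rated for liquid nitrogen, and match each number to its recording file before collecting. Clean the brush between insects, and make sure that each aphid is really in its tube. Then freeze the tubes directly, as you proposed, and keep them at −80 °C until you extract the DNA.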